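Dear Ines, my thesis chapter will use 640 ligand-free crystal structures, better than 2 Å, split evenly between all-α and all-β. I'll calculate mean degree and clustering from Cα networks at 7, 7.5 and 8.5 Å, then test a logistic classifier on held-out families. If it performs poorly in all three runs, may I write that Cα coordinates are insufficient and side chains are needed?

Dear Tom, an examiner might first ask about sample size, but hundreds of proteins per class answers that.

I would ask how different your three runs really are. Agreement among neighbouring settings feels like robustness, yet they can all sit on the same uninformative plateau. A negative result then says nothing about the settings beyond it.

Your radii all fall in the range where these classes overlap heavily. The likely reason is that long links make triangles in both folds, whereas shorter ones catch the triangles within helical turns and few in sheets. You would be dismissing coordinates that contain what you need.

So no: the cutoff is the main cause, and Cα positions with your two averages suffice near 5.5 Å. Extend the series down to 5.0 Å, sampling closely below 6 Å and keeping chain neighbours linked. Close sampling matters because the separation has collapsed again by 5.0 Å, so whole-ångström steps could miss it. Select on training data alone, then report held-out accuracy for each class and how wide the window is. Side chains can buy you more tolerance, provided you link only chemically interacting residues and chain neighbours. Simply joining all heavy-atom contacts won't separate the classes.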